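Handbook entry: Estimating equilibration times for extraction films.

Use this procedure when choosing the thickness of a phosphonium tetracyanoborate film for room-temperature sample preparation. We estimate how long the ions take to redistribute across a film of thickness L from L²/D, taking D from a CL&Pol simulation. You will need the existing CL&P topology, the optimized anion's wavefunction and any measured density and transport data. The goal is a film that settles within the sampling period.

1. Calculate atomic dipole moment corrected Hirshfeld (ADCH) anion charges with Multiwfn. CHELPG charges that work without polarization can aggregate polarizable tetracyanoborate, stretching predicted times roughly four- to sevenfold.
2. Average equivalent atoms, keep the net charge at −1, and attach Drudes last, so each core–Drude pair inherits its ADCH value.
3. Reduce Lennard-Jones well depths only between cations and anions. Reducing all pairs shortens times about ten- to twentyfold.
4. Check anion clustering, density and diffusion before sizing films, because this remedy has been validated only narrowly.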